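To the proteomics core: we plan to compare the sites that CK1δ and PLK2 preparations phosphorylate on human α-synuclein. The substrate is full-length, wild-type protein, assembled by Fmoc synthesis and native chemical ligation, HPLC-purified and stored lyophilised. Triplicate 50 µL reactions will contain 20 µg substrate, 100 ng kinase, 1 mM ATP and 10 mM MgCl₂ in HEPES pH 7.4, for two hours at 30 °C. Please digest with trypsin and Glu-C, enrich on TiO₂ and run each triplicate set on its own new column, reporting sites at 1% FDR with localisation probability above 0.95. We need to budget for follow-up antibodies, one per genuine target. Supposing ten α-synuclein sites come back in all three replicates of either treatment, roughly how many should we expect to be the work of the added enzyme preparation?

What I need to know is whether anything other than the added preparation could put a site on the list. With substrate from mammalian or insect cells, sensitive enrichment would uncover phosphates that were there all along. This protein is synthetic and has never met a kinase, so there is no such background to uncover.

Could the incubation itself do it? More ATP, heat and time would improve weak enzymatic signals but eventually favour chemical side reactions. Two hours at 30 °C and pH 7.4 with 1 mM MgATP is far too mild for appreciable uncatalysed phosphorylation of hydroxyl groups. Synthesis can leave deletions and adducts, but these should not mimic phosphate in both mass and fragmentation. Carryover from earlier samples or the other kinase is dealt with by the new columns.

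Next I consider identification. A 1% FDR is imprecise for a short list, and α-synuclein's repeats give similar peptides, so a phosphate could be misplaced. However, two proteases, localisation above 0.95 and recovery in all three replicates leave little room for that. I would allow for an occasional error, not several.

Is ten suspiciously many? The protein has 18 serines, threonines and tyrosines, and PLK2 strongly prefers Ser129. Too little enzyme would reveal only favoured sites, while a great deal would reach poor ones. Here 100 ng of kinase has two hours with a disordered substrate, and TiO₂ recovers even slightly occupied sites, so minor ones are plausible, particularly with CK1δ. They are still enzymatic products. A co-purifying kinase could contribute, but it too belongs to the preparation. Neither point reduces the number being asked for, although that number says nothing about which sites matter in cells.

I expect essentially all ten to be the work of the added enzyme preparation, and I am highly confident of at least nine. I would run the experiment as planned and budget for ten antibodies.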